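At first glance I would have taken all the extra weight that polyamine-coated nanotubes lose in hot oxygen to be polymer. My reading says that this overshoots, probably because coated tubes burn at temperatures that bare ones survive. Nitrogen analysis, which follows the polymer specifically, is the better measure.

I would also have trusted an S9.6 antibody blot of DNA:RNA hybrids that rose in a bacterial mutant and fell on rescue. But the antibody binds double-stranded RNA too, which can follow the same pattern. Both methods collect a bystander's signal under the target's name.

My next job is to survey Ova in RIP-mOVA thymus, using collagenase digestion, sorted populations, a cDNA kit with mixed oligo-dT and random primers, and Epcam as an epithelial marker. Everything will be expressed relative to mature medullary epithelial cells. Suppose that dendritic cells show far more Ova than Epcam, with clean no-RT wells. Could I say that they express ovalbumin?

I would again be trusting a readout with two possible sources, where the unwanted one can only push the estimate up. My controls argue against stray epithelium and DNA, but antisense RNA passes both and gives the same amplicon. It would be my burning nanotube or double-stranded RNA, and I might invent a site of expression.

So I could claim only transgene RNA. Broad positivity among antigen-presenting subsets is expected in RIP-mOVA, perhaps from antisense, perhaps from true expression. RIP-OVAhi signal stays within mature medullary epithelium despite the same promoter, so I need evidence for this line and this strand.

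I will split reserved RNA three ways, using the reverse primer for sense (S), the forward primer for antisense (A), and enzyme alone for self-priming. I will report background-corrected S and S/(S+A) from standard curves, then check by hybridising marker-stained sections for sense RNA.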